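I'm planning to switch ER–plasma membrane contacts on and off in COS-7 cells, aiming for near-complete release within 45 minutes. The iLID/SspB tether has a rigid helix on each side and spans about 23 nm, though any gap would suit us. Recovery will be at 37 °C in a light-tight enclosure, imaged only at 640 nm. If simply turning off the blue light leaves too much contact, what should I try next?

Stray activation is the usual suspect, but your enclosure and far-red imaging rule that out. I would look at how far the binding partners can reach. Where many bonds share the work of holding two surfaces, longer arms probably let more of them contribute, so the attachment can persist although every switch works properly. Your helices provide such arms, and you could lose weeks blaming the photoswitch.

It may seem that lengthening them further would dilute the partners and help release. In fact, across gaps of roughly 9 to 23 nm, longer rigid spacers make contacts assemble faster, become larger, dissolve more slowly and leave more behind. Remove both helices. Keep expression modest and matched to the original, since higher expression also enlarges contacts. With dim activation, expect half-times near 1.5 minutes for formation and six for recovery. Fit recovery with a free plateau, and check the residual area at your 45-minute deadline.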